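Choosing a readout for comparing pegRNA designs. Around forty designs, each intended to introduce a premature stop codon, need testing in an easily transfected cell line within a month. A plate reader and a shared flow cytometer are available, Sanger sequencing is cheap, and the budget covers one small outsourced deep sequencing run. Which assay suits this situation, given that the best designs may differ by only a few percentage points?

Use the deep sequencing run, with all forty designs barcoded and pooled. It counts the intended stop directly and reveals unwanted edits. Sanger deconvolution is too noisy for differences of a few points, and loss of fluorescence or luciferase can also reflect an editor binding or nicking without editing.

Spend the first ten days cloning and checking primers, using Sanger to confirm that a positive control edits. Then run three independent transfections in 96-well plates, with about 150 ng editor and 50 ng pegRNA plasmid per well, and lyse at 72 hours. Target the genomic locus if possible, and include untreated and non-targeting controls.

Amplify 200 to 250 bases from at least 20 ng of DNA, keeping primers outside the pegRNA template region. Aim for 5,000 to 10,000 reads per sample, about a million altogether, and analyze with CRISPResso2. Transfection variation will then dominate, so treat designs within replicate scatter as ties.

Confirm read yield, barcoding rules and turnaround before ordering primers, and submit by early in week three. If the run is too small, use Sanger to discard clear failures and sequence the best dozen. Flow is the better choice for larger screens if you already have an integrated reporter that lights up on editing. Keep spare lysate frozen so that a failed PCR doesn't cost you a transfection.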